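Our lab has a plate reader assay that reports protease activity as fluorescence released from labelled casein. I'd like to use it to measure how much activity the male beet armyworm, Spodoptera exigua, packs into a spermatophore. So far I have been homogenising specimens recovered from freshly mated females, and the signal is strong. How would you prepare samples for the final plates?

Your signal could include her enzymes, even after rinsing. Let virgins couple for five minutes, gently separate them, and house the live male in a clean pot. He finishes the spermatophore by himself. Collect it once complete and freeze it immediately, omitting protease inhibitors except in control wells because you are measuring activity. Activity may well remain, as protein cleavage in such specimens points to male proteases. That evidence covers one protein only, and female traces are possible, so also assay natural spermatophores and both sexes' virgin tracts.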